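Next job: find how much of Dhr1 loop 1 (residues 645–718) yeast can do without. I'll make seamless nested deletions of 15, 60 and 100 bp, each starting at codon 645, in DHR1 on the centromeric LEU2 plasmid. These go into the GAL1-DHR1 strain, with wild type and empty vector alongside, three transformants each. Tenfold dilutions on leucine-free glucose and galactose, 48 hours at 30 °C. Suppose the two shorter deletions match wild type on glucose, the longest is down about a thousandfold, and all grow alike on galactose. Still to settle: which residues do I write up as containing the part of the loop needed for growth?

First I need to convert the deletions into codons. Removing 15 bp takes out five residues, 645–649, and removing 60 bp takes out twenty, 645–664. Both keep the reading frame. Removing 100 bp takes out 33 codons plus one base, so everything after residue 644 is read out of frame until a premature stop. That construct loses the rest of the loop and the whole C-terminal portion of Dhr1, including part of the helicase core.

It should therefore behave as a null. On glucose, where the chromosomal copy is repressed, I'd expect it to resemble empty vector, and a thousandfold drop fits that. Equal growth on galactose shows only that the strains are healthy when wild-type Dhr1 is supplied. It is tempting to assign the defect to residues 665–678, the stretch separating the two longer deletions, but the frameshift would give the same result even if the entire loop were dispensable.

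Could the deletions simply lower the amount of Dhr1? For the two short ones it wouldn't alter the conclusion, since wild-type growth means enough working protein is made. The frameshifted message may well be degraded by nonsense-mediated decay, but its product would be inactive at any level. Abundance becomes worth checking by western blot if an in-frame deletion fails to complement.

I'll replace the 100 bp deletion with 99 bp (Δ645–677) or 102 bp (Δ645–678), add the full 222 bp loop deletion (Δ645–718), and sequence the junctions before transforming.

From the design as it stands, I can write up no residues as required. The supported statement would be that residues 645–664 are dispensable for growth at 30 °C under these conditions, and that 665–718 remain untested.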